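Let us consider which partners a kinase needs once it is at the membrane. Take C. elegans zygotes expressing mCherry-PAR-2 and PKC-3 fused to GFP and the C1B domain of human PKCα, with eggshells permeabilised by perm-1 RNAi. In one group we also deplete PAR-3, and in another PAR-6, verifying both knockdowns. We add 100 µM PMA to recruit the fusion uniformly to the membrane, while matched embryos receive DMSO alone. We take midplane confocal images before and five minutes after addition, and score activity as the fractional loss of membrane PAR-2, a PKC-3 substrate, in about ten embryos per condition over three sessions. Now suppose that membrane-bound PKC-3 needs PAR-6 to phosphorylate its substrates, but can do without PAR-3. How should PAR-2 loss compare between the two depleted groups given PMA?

Before PMA arrives, both depleted zygotes are in much the same state. Without PAR-3 or PAR-6, little PKC-3 reaches the membrane, so PAR-2 spreads around the cortex and both have plenty to lose. PMA then crosses the permeable eggshell and draws C1B to the membrane, bypassing the usual anchors.

One concern is whether the PAR-3-depleted zygote can supply PAR-6 there. It loses cortical PAR-6, but the protein remains in the cytoplasm and binds PKC-3 directly through their PB1 domains, so it should travel with the fusion. Phosphorylation can then release PAR-2 within minutes. In the PAR-6-depleted zygote, the recruited kinase lacks its required partner and PAR-2 stays.

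Meanwhile, the embryo continues through its cell cycle while experiencing permeabilisation and a high PMA dose. To erase the contrast, these would have to strip PAR-2 almost completely regardless of PKC-3 activity. That is unlikely in five minutes: PAR-2 normally remains cortical through first mitosis, DMSO embryos reveal drift and bleaching, and both groups receive the same PMA.

Fractional PAR-2 loss should therefore be clearly greater after PAR-3 depletion. PAR-6-depleted embryos should remain near their DMSO controls, with any small loss plausibly reflecting residual PAR-6.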